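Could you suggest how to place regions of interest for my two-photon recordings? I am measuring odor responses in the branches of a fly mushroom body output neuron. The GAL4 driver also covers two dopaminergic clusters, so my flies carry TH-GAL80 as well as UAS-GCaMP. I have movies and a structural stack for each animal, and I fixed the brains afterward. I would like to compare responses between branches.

Establish who owns each branch before extracting traces. TH-GAL80 can leave an entire TH-positive cluster labeled, so outlining everything fluorescent could credit dopaminergic signals to your output neuron.

1. Treat both clusters as possible sources until you have seen that each lacks GCaMP. This matters most, because repression in one says little about the other.
2. Stain the recorded brains with anti-GFP and anti-TH, and identify every labeled soma, including those outside your imaging field.
3. Follow any surviving dopaminergic cells into their known compartments, and mark those fibers in the structural stack. An invisible connecting fiber does not clear a labeled cell.
4. Place provisional regions on the remaining branches. Leave intermingled fibers unassigned, which may cost you a whole compartment if both cell types innervate it.
5. Confirm the branches and their endpoints with an independent split-GAL4 line, checked for extra cells in the same way. Use that line to record from shared compartments.

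If staining shows that only your output neuron carries the indicator, you can outline its branches directly.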